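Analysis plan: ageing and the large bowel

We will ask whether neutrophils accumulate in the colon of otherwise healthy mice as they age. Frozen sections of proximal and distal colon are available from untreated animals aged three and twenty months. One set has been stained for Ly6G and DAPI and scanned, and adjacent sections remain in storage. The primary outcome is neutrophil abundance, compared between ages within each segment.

Ly6G counts will not serve as the outcome. Distal colonocytes express Ly6G strongly without inflammation, whereas proximal epithelium shows little or none, so epithelial differences could masquerade as infiltration.

We will stain adjacent sections for neutrophil elastase, EpCAM and DAPI, classify epithelial cells first, and count only elastase-positive, EpCAM-negative cells. Each mouse will contribute one count per millimetre of muscularis mucosae per segment, taken at matched positions. Because this procedure has not been benchmarked, we will check for ring-shaped or lobed nuclei and for near-zero counts in young distal colon.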